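Leaf reflectance indices are meant to tell you how much water a wheat leaf holds. Turn the leaf over, though, and some of them say it has become wetter. The water hasn't changed. Probably the two faces differ in structure or composition, which affects the same infrared wavelengths.

Now take lung cells grown exposed to air, and time how quickly nanoparticles cross them. Some cell lines cover themselves with much deeper liquid than others. That longer journey possibly delays the particles, making the cells seem slow at transport. Each measurement seems to answer to something beyond its advertised subject.

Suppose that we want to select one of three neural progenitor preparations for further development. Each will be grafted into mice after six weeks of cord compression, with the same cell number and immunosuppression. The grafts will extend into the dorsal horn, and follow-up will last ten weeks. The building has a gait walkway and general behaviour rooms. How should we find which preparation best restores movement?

Ask what else could vary among these groups and reach your readout. Whatever does will be mistaken for the thing you're selecting on. Cells in the dorsal horn could change pain, which would be to a walkway what liquid depth may be to crossing time. You might discard the best motor repair because those mice are sore. And while a botanist can keep to one leaf face, you can't simply hold pain constant.

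In cord compression, preserved capacity can accompany hypersensitivity, and short strides with a wide stance, probably protective, can put the groups in reverse order. So whenever you record gait, at baseline and fortnightly, count withdrawals to ten touches per paw with a 0.4 g filament, and average three tail flick latencies. Make your motor ranking at the end, against shams, from swimming speed at 25–30°C, where the paws bear little load, and from rotarod. Don't start rotarod training earlier, because it might itself rehabilitate.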